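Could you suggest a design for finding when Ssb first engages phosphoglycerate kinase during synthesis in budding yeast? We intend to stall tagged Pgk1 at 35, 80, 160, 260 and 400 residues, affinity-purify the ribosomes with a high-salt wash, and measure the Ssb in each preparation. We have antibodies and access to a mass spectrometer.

Most people would take the shortest construct with an Ssb band as the onset. That band could be there without any chain, since Ssb also binds the ribosome itself, and salt cannot be assumed to remove it. Human luciferase complexes washed in high salt retain about 0.2 Hsp70 per 60S irrespective of length, with crosslinks to eL24 at a site perhaps exposed by 40S loss. Find out whether your yeast preparation has a comparable baseline before assigning an onset.

1. Give chain-free 60S the same wash as your samples. Blot them beside the 35- and 400-residue complexes and intact 80S, probing for Ssb and one protein from each subunit. If your complexes keep their 40S, include washed empty 80S too. This step matters most, because matching Ssb per 60S suggests that the band does not report on Pgk1.

2. Define the particles by mass spectrometry. Express each protein's iBAQ value, an estimate of molar abundance, relative to the average for large-subunit proteins. Pgk1 should come out close to one. Assess the small-subunit proteins as a separate group.

3. Plot Ssb occupancy for all five lengths, purified identically. If the 40S is missing, plot eIF6 (Tif6) alongside it. This factor binds free 60S and shows what a chain-independent partner looks like in your hands.

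4. A reasonable way to locate Ssb is to react 0.4 μM complexes with 1 mM DSBU for one hour at 25 °C in 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM magnesium acetate and 1 mM DTT. Search the spectra against Pgk1, every ribosomal protein and the co-purifying factors, and place both ends of each link. An absence of Ssb–Pgk1 links carries weight only if Pgk1 links to something else, such as uL29 at the tunnel exit.

If Ssb stays level and contacts only the ribosome, describe it as apparent background and assign no onset. Otherwise, report the shortest length with both a rise above the control and direct Pgk1 links as the earliest engagement you can detect.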